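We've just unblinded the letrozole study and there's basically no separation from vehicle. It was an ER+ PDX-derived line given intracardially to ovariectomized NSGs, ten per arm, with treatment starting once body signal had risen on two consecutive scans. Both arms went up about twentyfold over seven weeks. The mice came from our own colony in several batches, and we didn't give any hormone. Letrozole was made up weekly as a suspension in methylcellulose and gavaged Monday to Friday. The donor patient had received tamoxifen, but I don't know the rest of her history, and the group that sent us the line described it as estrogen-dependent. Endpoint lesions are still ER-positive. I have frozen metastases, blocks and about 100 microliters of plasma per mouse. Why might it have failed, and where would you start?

Most likely, letrozole had almost nothing to inhibit. Unlike postmenopausal women, ovariectomized mice make very little adrenal androgen and have little peripheral aromatase activity, so both arms were already estrogen-deprived. The twentyfold rise on vehicle suggests that your line grows with very little estrogen in these hosts, and ER staining does not establish dependence.

I would start by testing ESR1 in frozen vehicle metastases and the cells you injected. Droplet digital PCR covers Y537S, Y537N, Y537C, D538G and E380Q and copes well with contaminating mouse tissue. Ask the originating group whether the patient received an aromatase inhibitor, which selects for these mutations, and how they established dependence. Meanwhile, stain both arms for PR and Ki67, and measure GREB1 and TFF1 with human-specific primers. Strong target expression suggests ligand-independent ER activity or residual estrogen. Low expression with continued proliferation suggests a bypass pathway, so I would then look at HER2, FGFR1 and PI3K/MAPK alterations.

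Since the mice came from your own colony, look up their birth dates too. Some ER+ lines that need estradiol in young mice form growing metastases without it in mice over a year old, even after ovariectomy. This may not hold for your line, but if any batches were old, plot growth against age at injection.

Ovarian remnants are the next possibility, since letrozole suppresses functioning ovaries poorly. Plot growth by surgical batch and examine any saved uteri, which should be threadlike. Similar growth across all batches makes remnants unlikely.

Underdosing comes last, as weekday gavage in methylcellulose normally works if the suspension is well mixed. Spend the plasma on letrozole measurement by LC-MS/MS, allowing for time since the last dose. Your volume is unlikely to give a meaningful estradiol result at these concentrations.

Before repeating, compare ovariectomized mice with no hormone, continued estradiol, and estradiol withdrawn once lesions establish, all at the age you plan to study. If withdrawal stops growth, it is your simplest model of aromatase inhibition. Testing letrozole itself usually requires aromatase-expressing tumor cells plus androstenedione, classically 100 micrograms daily with letrozole at 10 micrograms daily, both subcutaneously. If growth continues or ESR1 is mutant, try fulvestrant at 5 mg per mouse subcutaneously weekly, or elacestrant, to see whether ER still matters. Record uterine weights in every arm as a cheap check on estrogen exposure.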